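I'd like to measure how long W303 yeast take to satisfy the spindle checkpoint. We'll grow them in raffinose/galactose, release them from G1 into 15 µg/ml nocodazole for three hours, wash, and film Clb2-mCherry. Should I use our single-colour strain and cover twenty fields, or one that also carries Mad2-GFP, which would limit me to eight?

Consider the gap between what you want to time, the completion of a repair, and what you would see, the release of a brake. When a brake eases as the repair proceeds, it may give way with work still outstanding, and the release looks much the same.

Here the repair is kinetochore reattachment, which takes up to an hour, and the brake is on APC/C, which triggers Clb2 destruction. As unattached kinetochores dwindle, inhibition probably weakens enough for chance fluctuations to switch APC/C on. Such slipping cells tend to exit early, so counting them would make recovery seem too fast, however many fields you filmed.

Take the eight fields. Under your conditions, falling Clb2 does not show satisfaction: expect about 60% of cells that fully degrade it to start with Mad2 still at kinetochores. Film from G1, collecting eleven Mad2 planes 0.3 µm apart. Deconvolve, maximum-project, apply a Laplacian-of-Gaussian filter and take each cell's maximum. Count a cell as satisfied only if, when Clb2 begins its sustained fall, this index is below 1.1 times the highest G1 value.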